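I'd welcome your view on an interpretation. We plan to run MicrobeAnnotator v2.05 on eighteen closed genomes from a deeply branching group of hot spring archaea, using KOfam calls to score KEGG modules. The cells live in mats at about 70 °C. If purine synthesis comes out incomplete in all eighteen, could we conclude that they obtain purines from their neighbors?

That inference treats whatever a search excludes as nonexistent. Limits chosen for ordinary cases can hide an entire unusual class. In proteomics, allowing only two uncut sites per peptide conceals the long products of a rapid digest, and the identifications give no hint of what is missing.

Your archaea may similarly share enzymes too divergent to reach the profile thresholds, giving you the same false gap eighteen times. This happens in bacteria, and I would suspect it here. Even the filled steps need attention, because your version separately accepts any hit to a thresholdless profile, regardless of score or e-value.

Remove those calls, and mark modules that depend on them as unassessed unless you can rescore them. Next, collect each unannotated protein's unfiltered hits with e-values at most 1e-5 and at least half the threshold score. Assign an ortholog only when they all point to it. Since this rule is unvalidated in archaea, inspect the alignments, domains and gene neighborhoods of rescued purine enzymes before interpreting the recalculated module.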